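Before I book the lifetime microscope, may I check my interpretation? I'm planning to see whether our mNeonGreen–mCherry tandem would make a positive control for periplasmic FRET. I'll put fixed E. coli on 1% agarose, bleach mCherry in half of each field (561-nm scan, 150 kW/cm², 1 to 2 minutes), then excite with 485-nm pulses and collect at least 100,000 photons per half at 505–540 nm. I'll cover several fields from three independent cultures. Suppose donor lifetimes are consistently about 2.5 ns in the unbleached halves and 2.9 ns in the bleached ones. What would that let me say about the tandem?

An excited mNeonGreen beside a functional mCherry has an extra route for losing energy, which shortens its lifetime. Destroying the acceptor should remove that route and restore the unquenched lifetime, roughly 3 ns.

During bleaching, however, the donor also spends a minute or two under repeated, intense illumination, which might alter it directly. At 561 nm, mNeonGreen is far beyond its absorption peak near 506 nm and absorbs very weakly. Any donors that do bleach mostly stop contributing photons, leaving the survivors' lifetime unchanged. To mimic this result, light would have to lengthen the average lifetime by 16% and happen to bring it to about the normal unquenched value. Damage would more probably shorten it. Likewise, any green photoproduct of mCherry would need to be both long-lived and bright enough to rival mNeonGreen, which is unlikely. Identically bleached donor-only cells would be a convenient check on direct donor effects.

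Before and after the scan, the tandem sits in a fixed cell on hydrated agarose. It cannot be replaced by new synthesis or exchange between halves, and any slight heating dissipates long before measurement. Fixation and time on the pad may affect the baseline lifetime, but both halves share them. With 100,000 photons per half, counting uncertainty is roughly hundredths of a nanosecond, far below the 0.4 ns difference.

The result would show that the tandem undergoes FRET, with an apparent efficiency of 1 − 2.5/2.9, or about 14%. This averages over all donors, including those with immature acceptors, and incomplete bleaching would make it an underestimate. Given the expected periplasmic localisation, which the lifetime itself does not establish, the tandem would be a suitable positive control under these fixation and imaging conditions.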